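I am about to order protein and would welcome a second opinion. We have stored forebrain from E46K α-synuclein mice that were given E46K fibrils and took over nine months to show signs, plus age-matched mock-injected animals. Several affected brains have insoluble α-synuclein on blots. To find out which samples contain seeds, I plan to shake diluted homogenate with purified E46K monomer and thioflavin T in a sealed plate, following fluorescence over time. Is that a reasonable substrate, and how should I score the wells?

Yes, go ahead with E46K monomer. Tissue like yours can give false negatives with a matching reporter in HEK293T cells, where daily division is suspected of outrunning slow aggregate growth. An E46K,A53T reporter is the remedy in that setting. Your reaction contains purified protein in a sealed well, so nothing divides and new aggregate stays where it forms. That argument for adding A53T does not apply.

Begin with a dilution series of blot-positive and mock-injected brain, alongside monomer-only wells. This ordinary pilot will confirm that your buffer and shaking conditions support amplification. Choose a dilution and run length at which known positives rise while the controls remain flat.

Fix the fluorescence threshold and the required number of positive replicates before testing the remaining samples. Run each in quadruplicate, and report both the fraction of wells crossing the threshold and their crossing times. Repeat ambiguous samples and compare negatives with their blots. Because amplification is very sensitive, also titrate the original fibrils to see whether residual injected material could explain a positive.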